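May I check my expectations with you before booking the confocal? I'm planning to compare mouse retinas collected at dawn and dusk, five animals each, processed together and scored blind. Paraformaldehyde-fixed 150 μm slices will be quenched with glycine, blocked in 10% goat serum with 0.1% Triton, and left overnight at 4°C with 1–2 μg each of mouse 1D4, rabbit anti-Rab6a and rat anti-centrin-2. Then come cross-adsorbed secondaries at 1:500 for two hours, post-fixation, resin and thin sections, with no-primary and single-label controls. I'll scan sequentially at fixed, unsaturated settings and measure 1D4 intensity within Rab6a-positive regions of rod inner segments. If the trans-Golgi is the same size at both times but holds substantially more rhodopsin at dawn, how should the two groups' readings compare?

Let me work through what the measurement represents. Rab6a outlines the trans-Golgi, and you read the 1D4 signal inside that outline. If the compartment stays the same size and holds more rhodopsin, there is more epitope per unit area. With fixed, unsaturated settings, that should give brighter pixels.

The thing I'd wonder about is whether 1D4 could be sticking to Golgi structures regardless of rhodopsin, which your no-primary control wouldn't show. But 1D4 is a monoclonal against a defined sequence at rhodopsin's C-terminus. That tail faces the cytoplasm, so it is accessible on Golgi membranes after permeabilisation, and rods send large amounts of rhodopsin through this very compartment. Real signal is what we should expect there. Also, any nonspecific binding should be similar in two groups processed together with equally sized Golgi. It would add a common baseline and shrink the fold difference a little. To hide a substantial rise, it would have to overwhelm the specific signal, and I see no reason to expect that with this antibody in blocked tissue.

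Apparent overlap arising from the detection itself is well covered, too. Your primaries come from three species, the secondaries are cross-adsorbed, and sequential scanning with single-label controls deals with bleed-through. Both groups go through the same embedding and sectioning, and blind scoring keeps expectations out of the choice of regions.

I'd average the background-subtracted readings within each mouse and compare five animals with five. The intensity ratio needn't match the ratio of rhodopsin molecules exactly, because antibody labelling in fixed tissue is only approximately proportional, but the direction should carry through.

So go ahead and book the confocal. The dawn retinas should show higher mean and integrated 1D4 intensity within Rab6a-positive regions than the dusk retinas, with the area of those regions about the same.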